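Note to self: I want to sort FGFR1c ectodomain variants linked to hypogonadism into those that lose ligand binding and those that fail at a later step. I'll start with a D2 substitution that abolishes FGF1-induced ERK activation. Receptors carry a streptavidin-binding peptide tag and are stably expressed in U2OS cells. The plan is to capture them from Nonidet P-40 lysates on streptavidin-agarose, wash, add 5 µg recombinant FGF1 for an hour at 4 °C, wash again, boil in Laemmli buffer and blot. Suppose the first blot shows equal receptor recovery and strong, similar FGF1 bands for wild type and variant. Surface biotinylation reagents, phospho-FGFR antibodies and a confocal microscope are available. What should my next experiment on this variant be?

The variant fails to activate ERK yet appears to pull down FGF1 normally, which invites you to classify it as failing after binding. That depends on the FGF1 band actually reporting binding to the receptor, and so far both lanes are positive with nothing to show what a negative looks like.

Equal receptor recovery makes unequal loading or gross loss of the variant unlikely. Detergent is also a minor worry, since Nonidet P-40 usually preserves ectodomain folding. The lysate does include intracellular receptor, so a trafficking defect remains possible, but finding one wouldn't tell you whether this protein binds ligand.

The amount of ligand matters more. Five micrograms of FGF1 is about 300 picomoles, or roughly 0.6 micromolar in half a millilitre, and probably far exceeds the captured receptor. Boiling releases everything on the beads, so even a fraction of a percent retained on the agarose or on adsorbed lysate material could give a strong band. FGF1 also binds heparan sulfate, which could come along from the lysate. Either route would produce similar bands whatever the substitution does.

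Even if the signal is specific, that concentration could load a weakened receptor nearly as well as wild type, while the much lower dose used on cells fails to activate it. D2 contributes to both ligand and heparan sulfate contacts, so impaired binding is still a live explanation.

Phospho-FGFR blotting would probably show a loss under either explanation. Surface biotinylation and confocal imaging become more informative once binding is settled, and moving to them now risks building your whole classification on an assay that cannot score a nonbinder.

I would next repeat the pull-down as an FGF1 titration, from about 5 ng to 5 µg, running wild type and variant beside beads incubated with untagged parental U2OS lysate at every dose. Call binding retained only if the variant tracks wild type above that background at doses below saturation. I am confident this is the right next experiment, although the present blot leaves the variant's class open.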